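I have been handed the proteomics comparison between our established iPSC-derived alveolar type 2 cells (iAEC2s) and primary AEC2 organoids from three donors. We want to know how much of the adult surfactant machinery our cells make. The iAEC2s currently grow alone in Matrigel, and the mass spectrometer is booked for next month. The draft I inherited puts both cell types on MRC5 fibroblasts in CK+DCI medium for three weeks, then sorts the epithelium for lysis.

Sorting will remove the fibroblasts, but it cannot undo their influence. The primary cells need MRC5 in this medium, whereas iAEC2s respond within a week by lowering SFTPC and NKX2-1, and some become KRT17-positive transitional cells. Because the cells themselves change, using a mass spectrometer will not protect me. I could report a surfactant deficit that I had caused.

So my iAEC2s stay feeder-free. They also reach confluence about three times sooner, and longer culture raises KRT8 and KRT17. Counting back from one harvest day, I will seed unpassaged primary cells with MRC5 at 21 days and iAEC2s at seven, feeding both CK+DCI. A growth pilot will refine those dates so that confluence matches. Both groups will go through the same live, EPCAM-positive sort, with no SFTPC reporter gate.

Evidence for the feeder effect is narrow, so I will check our line by staining a spare one-week coculture and a feeder-free well for pro-SFTPC and KRT17. My report must say that feeders and culture age, as well as origin, could explain protein differences.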